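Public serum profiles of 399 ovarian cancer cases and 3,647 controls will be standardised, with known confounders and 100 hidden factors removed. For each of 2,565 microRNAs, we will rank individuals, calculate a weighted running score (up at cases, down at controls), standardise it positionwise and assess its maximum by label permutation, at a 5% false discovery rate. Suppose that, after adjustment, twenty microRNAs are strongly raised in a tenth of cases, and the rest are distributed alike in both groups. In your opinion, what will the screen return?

The signal begins as raised serum levels in about 40 of the 399 cases. Standardisation preserves their order. Removing 100 hidden factors could absorb a pattern shared by twenty microRNAs, but the elevation is stipulated to remain after adjustment, so it reaches the ranking intact.

Ranking then places those 40 cases near the top. Cases make up about 10% of the 4,046 people, so the first 50 positions would ordinarily contain five, with a standard deviation of roughly two. Finding 30 to 40 there is an enormous excess. The remaining cases do little to dilute it, because the maximum captures the early peak and positionwise standardisation allows that peak to compete with the larger chance swings in the middle.

Choosing the best cutoff could inflate significance, particularly at the extremes, where a few individuals produce jumpy scores. However, each permutation undergoes the same search, so that advantage is included in the null distribution. Miscalibration would require the labels to be non-exchangeable, as with residual batch differences, whereas the other 2,545 microRNAs are here distributed alike in both groups.

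The last place to lose signal is p-value resolution. Twenty discoveries require values below roughly 0.05 × 20/2,565, or 0.0004, which tens of thousands of permutations comfortably resolve.

The screen should therefore return all or nearly all twenty microRNAs, enriched for cases at the high end, together with about one false positive, give or take a couple. Their peaks should fall near the boundary of the elevated subgroup.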